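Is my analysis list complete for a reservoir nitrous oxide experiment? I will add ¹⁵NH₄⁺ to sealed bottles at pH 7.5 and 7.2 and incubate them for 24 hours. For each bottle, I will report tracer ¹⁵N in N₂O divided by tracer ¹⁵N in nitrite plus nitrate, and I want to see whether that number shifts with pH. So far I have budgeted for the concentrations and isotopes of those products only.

Your list is complete for that quantity.

The extra analysis that often comes up with this design is ammonium's ¹⁵N fraction at the start and finish. It matters when you convert labeled product into an oxidation rate and interpret a small treatment difference. One lake is known to give rates 10–15% lower after mild acidification when the starting fraction is used, with no corresponding decrease by ¹⁵NO₂⁻ isotope dilution. Anyone claiming inhibition on that scale should track the fraction and redo the calculation first.

You, though, are dividing one amount of tracer by another from the same bottle. The starting fraction never enters your arithmetic. If unlabeled ammonium dilutes the pool, it dilutes the ammonium nitrogen heading toward both products alike.

Here is how I would run it.

1. Prepare replicate sealed bottles at each pH, with extras to stop immediately after adding tracer. These give you the starting values.
2. Incubate the rest in the dark at the same temperature and oxygen level. At 24 hours, stop them and take the gas and dissolved samples from each bottle, using a preservation method suited to both. Avoid acid preservation, which can convert nitrite to N₂O.
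3. Measure the amount of N₂O and its masses 44, 45 and 46. Include both headspace and dissolved gas.
4. Count tracer atoms in N₂O as the excess moles of mass 45 plus twice the excess moles of mass 46.
5. Count tracer in nitrite plus nitrate as concentration × water volume × excess ¹⁵N atom fraction.
6. Subtract the starting values, divide the N₂O tracer by the nitrite plus nitrate tracer for each bottle, and compare the ratios between pH treatments, with bottles as your replicates.

Describe the result as the partitioning of tracer between products, and go ahead with the analyses you have budgeted.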